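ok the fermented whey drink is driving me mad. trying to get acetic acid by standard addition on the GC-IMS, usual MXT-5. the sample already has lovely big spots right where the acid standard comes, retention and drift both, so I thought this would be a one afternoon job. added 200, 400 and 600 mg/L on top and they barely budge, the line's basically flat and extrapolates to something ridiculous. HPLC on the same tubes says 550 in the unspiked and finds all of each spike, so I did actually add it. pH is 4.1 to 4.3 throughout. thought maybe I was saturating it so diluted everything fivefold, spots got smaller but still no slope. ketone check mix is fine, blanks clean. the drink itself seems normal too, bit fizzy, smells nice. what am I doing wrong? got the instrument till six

Those spots are probably ethyl acetate, which yeast in a fizzy drink makes, perhaps with diacetyl. Both respond far more strongly than acetic acid, which can go undetected at your levels. They overlap it on some setups with your column type but not others, so check yours. Ester traces in your acid standard could also explain the match.

Before six:

1. Separately run your acid standard, about 1 mg/L ethyl acetate and 0.1 mg/L diacetyl, and compare spots.
2. Adjust sample and acid standard to pH 7 to 8 and run promptly. Acid signal should vanish, while ester and diacetyl persist.
3. If it's either, degas your spiked series, acidify to pH 2, salt equally and rerun promptly, since acid promotes esterification. Look for a different, probably tailing, spot that grows with the spikes.

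If there's still no slope, use your HPLC's 550 mg/L, which the recoveries support, and try a wax column another day. If diacetyl overlaps, a drift tube near 120 °C may separate it, hardware permitting.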